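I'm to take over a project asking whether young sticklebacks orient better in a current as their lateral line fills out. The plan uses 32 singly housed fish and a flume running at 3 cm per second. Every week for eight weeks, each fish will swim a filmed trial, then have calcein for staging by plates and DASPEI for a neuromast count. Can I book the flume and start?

What gives me pause is that my predictor comes from relabelling the same animals. That assumes the eighth labelling detects as well as the first. If it doesn't, a real increase can be hidden by worsening detection.

For DASPEI in sticklebacks, there is a report that repetition makes neuromast staining unreliable. My older fish could be undercounted, and I might decide that swimming improves without any added neuromasts. I can't predict when that would begin or how bad it would be, and its cause is unknown. Other labs have mixed results, so it may not happen here at all.

I'll change the allocation before booking. Eight fish can give me plate histories with weekly calcein alone, 0.2% for 10 minutes. From the remaining 24, I'll take three a week, film them, stain with calcein, and give 0.025% DASPEI for 15 minutes the next day. After imaging, they leave the experiment. That relates behaviour to neuromasts across fish, each counted on its first exposure. If we later want to follow both within a fish, I'll first check restained animals against previously unstained siblings of the same stage, all the way to week eight.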